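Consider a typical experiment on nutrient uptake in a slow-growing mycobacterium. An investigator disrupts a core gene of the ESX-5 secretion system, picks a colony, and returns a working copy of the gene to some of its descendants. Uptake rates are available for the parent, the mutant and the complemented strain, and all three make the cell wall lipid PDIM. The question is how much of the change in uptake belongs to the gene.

Start with how the colony came to exist. Losing an ESX-5 core gene is normally lethal unless the outer membrane is permeable, so survivors are enriched for unrelated permeability defects. PDIM loss is one route, but limited evidence shows that leakiness also occurs without it. Finding PDIM therefore cannot establish an intact barrier.

We need a measure of passage itself. Ampicillin acts in the periplasm, so with clavulanic acid blocking beta-lactamase, its inhibition zone serves as a proxy. Place identical discs on at least three lawns per strain and calculate A = π × (diameter/2)².

The mutant differs from its parent in the gene and possibly the background. Complementation, verified by restored PE_PGRS secretion, removes only the first difference. Two comparisons follow:

- A(mutant) − A(complement) reflects the gene's effect.
- A(complement) − A(parent) reflects the background's effect.

If mutant and complement both exceed the parent beyond replicate scatter, infer a probable secondary defect. Corroborate marginal differences with ethidium bromide uptake, since slow growth or altered peptidoglycan can also enlarge zones. Only uptake changes reversed by complementation belong to the gene, and a leaky background may conceal others.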